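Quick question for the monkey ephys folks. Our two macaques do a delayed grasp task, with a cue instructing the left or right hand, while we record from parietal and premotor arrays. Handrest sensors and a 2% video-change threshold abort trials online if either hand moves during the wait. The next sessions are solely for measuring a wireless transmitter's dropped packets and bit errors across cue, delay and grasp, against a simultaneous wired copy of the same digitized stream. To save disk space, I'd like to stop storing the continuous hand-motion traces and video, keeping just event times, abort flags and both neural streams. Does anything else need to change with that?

The comparison in these sessions is between two copies of the same digitized stream, so consider what could make them agree if the link were actually poor. An unnoticed hand movement could change the neural activity or add an artifact, but that would enter both copies before transmission, and any lost packet or flipped bit would still show up as a mismatch. The link might also look flatteringly good if the monkeys barely worked, but your event times and abort flags will show how many grasps they completed and how much data each epoch contributed.

Suppose instead that errors appear, and cluster around the grasp. An arm might be shadowing the antenna, or the head might be turning away from the receiver. Video could help distinguish those, and that is the real thing you give up. But either would be a true transmission failure during the task, and you would count it correctly and assign it to the right epoch without knowing the posture. Explaining the radio behavior would be a separate experiment from measuring its error rate. A slip in alignment after a dropped packet could also masquerade as a burst of bit errors, but you would resolve that from the two neural streams, which you are keeping. Hand traces would add nothing there.

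The usual reason to save motion data in this task is to show that apparent hand-selective planning activity wasn't caused by small movements below the abort threshold. That matters when you interpret parietal or premotor firing, and these sessions make no claim about what the neurons encode. A twitch below 2% doesn't alter whether the received bits match the sent ones.

As for the task itself, the handrest sensors and video threshold act online, so they go on enforcing the wait whether or not their inputs are archived, and the flags preserve which trials they rejected.

Nothing else needs to change. Stop storing the continuous traces and video for these sessions, and keep the event times, abort flags and both neural streams as you propose.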